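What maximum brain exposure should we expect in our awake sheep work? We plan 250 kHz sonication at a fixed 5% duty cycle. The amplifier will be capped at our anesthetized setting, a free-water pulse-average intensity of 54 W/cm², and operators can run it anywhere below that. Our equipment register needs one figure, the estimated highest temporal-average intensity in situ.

Best answer: A setting carried from anesthetized to conscious animals normally calls for caution, since freedom from damage doesn't guarantee tolerance. For unknown reasons, most awake sheep shake their heads or move suddenly at this output, and many end up at about a third of it. That would matter if you were predicting the typical dose or its effect.

You want an upper limit, though, and your cap fixes it. Your sheep may well react, but turning the output down for them cannot raise the maximum.

Do the ordinary calculation. Multiply 54 by the skull's intensity transmission, about 0.26 for sheep at this frequency, to get 14 W/cm² pulse-average. Then multiply by 0.05 and enter 0.7 W/cm² as the estimated ceiling.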